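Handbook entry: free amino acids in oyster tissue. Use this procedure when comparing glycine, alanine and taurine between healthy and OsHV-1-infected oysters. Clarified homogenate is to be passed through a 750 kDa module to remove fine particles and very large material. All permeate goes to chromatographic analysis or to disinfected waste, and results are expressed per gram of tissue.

The permeate in this procedure never meets a living animal or cell. Around 5% of the viral genomes can cross the module, and the liquid can kill susceptible oysters if injected, so anyone using it as a negative inoculum would need to verify clearance. Infectivity has no bearing on an amino acid peak, and one pass serves here.

1. Weigh the tissue, homogenise it cold and add internal standard. Cooling slows enzymatic changes, and the standard corrects for handling losses.

2. Clarify and filter once at 750 kDa. Free amino acids pass readily, so a second module would add work without improving the measurement.

3. Handle the permeate as infectious, and disinfect equipment and waste, to keep virus away from live stocks.

4. Deproteinise and derivatise as the column method requires, because most soluble proteins are below this cutoff.

5. Run the samples with calibration standards and a process blank, which allow quantification and reveal carryover. Report the concentrations without adding viral qPCR or an injection assay.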